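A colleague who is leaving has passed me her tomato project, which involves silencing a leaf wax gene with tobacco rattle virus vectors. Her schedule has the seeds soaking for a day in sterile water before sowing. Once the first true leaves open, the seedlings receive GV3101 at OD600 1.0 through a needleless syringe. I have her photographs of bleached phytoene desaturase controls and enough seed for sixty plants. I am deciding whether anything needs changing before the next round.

Seeing a day-long soak and OD600 1.0 on the same page makes me check what the seeds actually sit in. When germinated seeds spend hours in Agrobacterium, that density can be much too high, and diluting it can give several times more silenced seedlings. Her soak is only water. The plants first meet the bacteria during a brief infiltration, by which time they have leaves, and 1.0 is an ordinary density for that job. I have no reason to lower it or to spend seed on a dilution series.

I will follow her schedule as written. Twenty-four plants will get the wax gene construct, twenty-four the empty vector and twelve the phytoene desaturase construct, all at the same density on the same afternoon. I will randomise their positions on the shelf.

When the positive controls show bleaching in new growth, I will sample leaves of matching age from the other two groups. RT-qPCR will tell me how strong the knockdown is, and then I can go on to measure the wax.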